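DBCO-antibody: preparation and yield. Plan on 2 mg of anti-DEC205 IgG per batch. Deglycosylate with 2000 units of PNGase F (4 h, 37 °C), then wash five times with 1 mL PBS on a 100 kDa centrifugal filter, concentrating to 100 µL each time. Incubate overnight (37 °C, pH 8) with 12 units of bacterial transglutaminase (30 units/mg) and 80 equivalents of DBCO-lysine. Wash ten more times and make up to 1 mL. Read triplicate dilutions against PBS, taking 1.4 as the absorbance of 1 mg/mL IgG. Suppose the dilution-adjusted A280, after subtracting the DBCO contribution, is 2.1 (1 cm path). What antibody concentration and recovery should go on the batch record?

A280 responds to aromatic residues in any protein, so with DBCO already subtracted, I need to ask whether leftover enzyme is passing for antibody. PNGase F at this dose should amount to only micrograms. The transglutaminase is more substantial, since 12 units at 30 units/mg is 0.4 mg. Fully retained in 1 mL, it would contribute roughly 0.6 to 0.8 absorbance units. That would inflate the yield appreciably, though it couldn't give 2.1 if the antibody had been lost.

Would it stay, though? Both enzymes are roughly 35 to 40 kDa, well below the 100 kDa cutoff. Ten tenfold washes are ample even if passage is poor: with transglutaminase crossing at only 30% of its retained concentration, each wash removes about half, leaving roughly 0.1%. To shift my result by 5%, about 15% would have to remain. That would require extensive aggregation or attachment to the antibody, which I have no reason to expect here. Free DBCO-lysine should clear even more readily.

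I'd record 2.1 divided by 1.4, or 1.5 mg/mL. In 1 mL, that is 1.5 mg of antibody and 75% recovery from 2 mg, a reasonable yield after fifteen washes.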